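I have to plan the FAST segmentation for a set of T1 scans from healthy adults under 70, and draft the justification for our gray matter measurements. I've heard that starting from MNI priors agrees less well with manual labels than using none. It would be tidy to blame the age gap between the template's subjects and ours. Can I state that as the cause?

No. The penalty is real, and wrong-age priors do hurt when active in the final classification, but the odds are that something besides age contributes. Map bias, registration and tissue definitions are only candidates.

I can state that MNI seeding lowers overlap and that averaging preserves some of its error. I'll write that, then segment without priors, average the aligned maps in ten-year age groups, and rerun with each person's matching averages active from initialization through final classification. That beats no priors for gray matter, so it goes in the protocol.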